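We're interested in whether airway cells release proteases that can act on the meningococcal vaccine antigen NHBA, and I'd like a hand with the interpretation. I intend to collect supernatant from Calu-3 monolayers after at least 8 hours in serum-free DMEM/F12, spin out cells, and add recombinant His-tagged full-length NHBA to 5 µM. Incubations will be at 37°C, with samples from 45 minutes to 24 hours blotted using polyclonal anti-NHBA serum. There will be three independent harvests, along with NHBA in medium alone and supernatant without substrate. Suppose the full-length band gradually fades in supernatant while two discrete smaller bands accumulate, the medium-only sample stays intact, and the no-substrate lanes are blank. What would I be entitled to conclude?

A polyclonal serum recognises epitopes along NHBA, so cleavage at a preferred site appears as loss of the parent band with a gain of discrete fragments. Adsorption or precipitation would not create those fragments, and blank no-substrate lanes exclude cross-reacting cell proteins. A bacterial protease carried over with the recombinant NHBA could mimic this, but it should also act in medium alone, where the protein stays intact.

You can therefore conclude that Calu-3 cells release proteolytic activity that cleaves NHBA under these conditions. Two stable fragments suggest one main cleavage site, especially if their sizes sum to the parent's. Class-specific inhibitors and N-terminal sequencing would then narrow down the enzyme and locate the cut.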